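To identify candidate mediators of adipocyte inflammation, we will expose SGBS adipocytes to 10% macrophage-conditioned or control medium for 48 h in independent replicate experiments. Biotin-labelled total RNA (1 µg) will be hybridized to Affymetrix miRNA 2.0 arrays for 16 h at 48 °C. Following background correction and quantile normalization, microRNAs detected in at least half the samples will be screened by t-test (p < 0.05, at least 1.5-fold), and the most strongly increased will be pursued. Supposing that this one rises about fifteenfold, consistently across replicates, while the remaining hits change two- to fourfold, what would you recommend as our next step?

Screening hundreds of microRNAs at p < 0.05 will produce some false positives, but these tend to lie near the cutoffs. A consistent fifteenfold rise is almost four log2 units, far beyond likely noise or distortion from quantile normalization. Cross-hybridization could confuse close family members, although it would usually still reflect a real change in one of them.

A separate concern is that conditioned medium contains macrophage microRNAs as well as cytokines. Control medium does not cancel this contribution, and it would recur in every replicate. As a rough estimate, if the added medium represents one macrophage per adipocyte, and each released 1% of a microRNA present at 1,000 to 10,000 copies, it supplies 10 to 100 copies per adipocyte, of which only a fraction would be retained after washing. A fifteenfold rise from a baseline of even 50 copies needs 700 more. Transfer could therefore matter for a macrophage-rich species nearly absent from adipocytes, but induction is the likelier explanation for a strong array signal.

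The recommended next step is to take the top hit forward and confirm it by sequence-specific RT-qPCR in washed adipocytes over a time course. Including the medium itself and the primary transcript in that run would cheaply establish its origin. The increase should confirm, although its size may differ from the array estimate. Mimic and inhibitor experiments, with and without conditioned medium and with IL-6, IL-8 and MCP-1 as readouts, should follow to show whether the microRNA promotes inflammation, restrains it as feedback, or merely accompanies it.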